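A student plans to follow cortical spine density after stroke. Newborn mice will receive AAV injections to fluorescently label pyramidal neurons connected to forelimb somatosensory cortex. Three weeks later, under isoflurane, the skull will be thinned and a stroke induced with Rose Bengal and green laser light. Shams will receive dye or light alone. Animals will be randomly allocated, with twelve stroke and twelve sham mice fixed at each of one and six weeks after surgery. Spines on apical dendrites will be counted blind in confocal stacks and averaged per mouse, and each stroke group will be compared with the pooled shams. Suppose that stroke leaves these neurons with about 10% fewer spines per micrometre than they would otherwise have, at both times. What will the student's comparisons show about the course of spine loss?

I'll start with the animals' ages. They are injected as newborns and have surgery at about three weeks, so they are fixed at about four and nine weeks old. That interval spans adolescent pruning, when cortical pyramidal neurons lose a substantial share of their apical spines. Combining dye-only and light-only shams of the same age seems reasonable to me, but pooling across times gives a reference that is too low for the young mice and too high for the older ones.

Is that large enough to matter? With equal numbers, the pooled mean sits halfway between the two ages, so a normal decline of only about 10% would roughly halve the early deficit and inflate the late one by half. My rough expectation is a decline of 15–25%, depending on layer and dendrite, which is more than enough. Longer viral expression or recovery from skull thinning could also shift the shams, but I expect those effects to be smaller than development.

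If I set sham density at 100 at one week and, for illustration, 80 at six weeks, the pooled value is 90. A constant 10% stroke deficit gives 90 and 72. The student would then see no loss at one week and a 20% loss at six weeks. With stronger pruning, the early stroke group could even appear to have gained spines.

So I expect the comparisons to suggest, wrongly, a delayed or progressive loss, with little or no change at one week and an exaggerated deficit at six. The student should compare each stroke group with the twelve shams fixed at the same time, and test the treatment-by-time interaction on log density. That needs no extra animals and should recover a deficit of about 10% at both times.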